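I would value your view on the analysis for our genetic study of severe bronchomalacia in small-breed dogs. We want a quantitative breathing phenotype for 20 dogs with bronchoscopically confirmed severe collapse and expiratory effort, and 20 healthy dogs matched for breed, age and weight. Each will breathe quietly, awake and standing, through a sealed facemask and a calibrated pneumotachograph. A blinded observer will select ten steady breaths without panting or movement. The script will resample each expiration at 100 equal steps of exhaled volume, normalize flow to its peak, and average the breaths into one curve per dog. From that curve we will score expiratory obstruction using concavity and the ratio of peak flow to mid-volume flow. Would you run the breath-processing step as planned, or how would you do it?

Both of your scores describe the shape of a flow-volume curve, so scaling flow to its peak does them no harm. Matching takes care of most differences in size and conformation, the sealed mask and calibration protect the volume estimate, and blinding limits biased breath selection. What needs more thought is whether the script preserves an obstructed expiration as faithfully as a healthy one.

Equal volume steps give each part of a breath weight according to how much air it moves. A healthy dog exhales fairly smoothly, so little is lost. A dog with severe collapse may release most of its air early, then strain against narrowed bronchi while very little comes out. If that phase occupies half the expiration but carries only five percent of the volume, it gets five of your hundred points. A complete interruption of flow has no width at all. Mid-volume flow could be measured before the trouble begins, and overall concavity might barely change.

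Averaging can then remove more of the evidence. An abrupt fall in flow, or a second peak from an abdominal push, will probably occur at a slightly different volume in each breath. Ten such breaths blend into a smoother curve with a lower peak, whereas ten broad, healthy curves retain their shape. Both effects would pull affected dogs toward the controls. For a genetic study, that means weaker associations and possibly mild scores for some of your worst cases.

I am sure that the processing can lose this information, but only the recordings will show how often your dogs breathe this way. I would therefore make two changes before fixing the script. Calculate your two scores on each breath and take the median for each dog. Also retain the flow-time traces and prespecify one timing measure, such as the fraction of expiratory time spent exhaling the last quarter of the volume. Neither change requires any further recording, and the averaged curve can still serve for illustration.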